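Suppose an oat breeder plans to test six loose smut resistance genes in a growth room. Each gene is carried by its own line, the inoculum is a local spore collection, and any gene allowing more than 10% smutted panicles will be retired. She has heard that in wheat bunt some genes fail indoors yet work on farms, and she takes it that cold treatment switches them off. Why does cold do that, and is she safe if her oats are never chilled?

The effect she has heard of is real. After long, constant cold vernalization and greenhouse growth, several bunt resistance genes exceed a 10% cutoff that they meet outdoors against the same spore mixture. Highly resistant and susceptible checks behave normally, and breeding line scores correlate well between settings, so neither gives warning.

Her explanation is less secure than the observation. Prolonged cold followed by greenhouse growth may favor infection and weaken certain genes, but efficient indoor infection might instead let rare virulent races show themselves. Omitting the cold therefore guarantees nothing, and oat smut could go either way.

The practical course is to inoculate all six lines and a susceptible control from one spore batch, and grow similar numbers in the growth room and a local field for one season. Apply the cutoff in both places and compare verdicts for each line. Where they agree, continue screening indoors. Where a gene fails only indoors, a reasonable provisional course is to pair it with other effective genes and test it outdoors again. She should sow the field plots before retiring any gene.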